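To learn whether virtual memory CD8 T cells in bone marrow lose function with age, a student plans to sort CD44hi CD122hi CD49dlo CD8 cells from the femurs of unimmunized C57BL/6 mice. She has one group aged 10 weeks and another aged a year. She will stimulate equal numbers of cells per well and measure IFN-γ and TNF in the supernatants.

**1. Would less cytokine in the older group's wells prove that the cells had weakened?**

No, it would not. Her gate also admits Ly49+ regulatory CD8 cells, and those expressing Helios make little of either cytokine. In spleen, this population peaks at about a year. Equal cell numbers could therefore conceal unequal numbers of producers. Mutant mice pose a similar problem, as regulatory cells apparently do without the T-bet that virtual memory cells need.

**2. How should she fill the wells?**

She should give anti-Ly49 clone 14B11 its own channel and sort each mouse's gate into negative and positive tubes. She should plate these separately at equal density and compare ages using the Ly49− wells. Rescaling pooled readings is unsafe, because Ly49+ Helios− cells can make cytokines.

**3. What must she confirm for herself?**

The supporting work concerns spleen, and laboratories disagree, so marrow may behave differently. She should measure the Ly49+ share in every marrow sample and stain a fixed aliquot to see whether Helios is strongly enriched there.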